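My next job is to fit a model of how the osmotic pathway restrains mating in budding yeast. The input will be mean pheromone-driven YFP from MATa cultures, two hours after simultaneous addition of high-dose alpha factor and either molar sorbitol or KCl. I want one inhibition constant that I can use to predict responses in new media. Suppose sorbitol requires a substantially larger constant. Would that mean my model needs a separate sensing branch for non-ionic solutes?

If I added that branch straight away, I might be modeling mortality as regulation. Around a third of cells die within two hours in 1 M sorbitol with 10 µM alpha factor. A culture mean includes them, so death could inflate my constant and distort every prediction built on it. The qualitative finding that osmotic stress delays and dampens the reporter holds with either solute, but I need a number.

I'll collect the fitting data with 0.75 M KCl and 10 µM alpha factor added together, which cuts death about fivefold. For each combined treatment, I'll score 0.01% (w/v) methylene blue staining at the start and at my two-hour endpoint.

Then I'll need single-cell values, with dead cells removed independently of YFP, since dim cells may just be delayed. Any red reporter I add gets an unstained, reporter-free, identically treated control, because death can produce false red signal.

I'll consider a second branch only if the difference persists among living cells at matched osmotic strength. Until then, I'll fit the live-cell KCl data.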